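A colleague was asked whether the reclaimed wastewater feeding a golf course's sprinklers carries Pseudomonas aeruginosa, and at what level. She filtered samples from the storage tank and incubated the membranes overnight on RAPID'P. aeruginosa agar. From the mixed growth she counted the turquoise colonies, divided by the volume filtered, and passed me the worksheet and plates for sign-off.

I asked for a recount. In treated effluent, the target usually looks brownish, and clean blue or green colonies mostly prove to be something else. She should take all three colours, mixtures included, and streak them on the same agar without a membrane (41.5 °C, 21 ± 3 hours), scoring only regrowth in those shades. Membranes let some background organisms grow that the bare agar stops, so expect about a quarter to drop out while nearly every P. aeruginosa persists. Stored water may behave differently, so she should verify a first batch by MALDI-TOF, keeping non-selective copies of the failures.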